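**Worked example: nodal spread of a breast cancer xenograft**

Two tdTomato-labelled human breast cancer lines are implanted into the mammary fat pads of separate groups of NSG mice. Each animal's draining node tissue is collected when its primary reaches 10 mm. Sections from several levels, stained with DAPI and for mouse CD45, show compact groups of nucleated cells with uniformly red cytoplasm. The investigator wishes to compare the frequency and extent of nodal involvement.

Before equating fluorescence with tumour, consider whether host cells could be storing the label. In immunocompetent animals, follicular dendritic cells retain tumour-derived tdTomato, apparently bound in immune complexes. Their CD45-negative networks mimic deposits and have to be identified with CD21/35 and IgD.

The hosts here, however, are NSG mice. They lack mature B cells, make no antibodies and do not develop organised follicles with mature follicular dendritic networks. That source of error is absent, and the extra follicle stains are unnecessary.

Conventional scoring is therefore appropriate. With the slides coded, outline intact, nucleated, CD45-negative cells whose cytoplasm is filled with reporter. Disregard red granules within macrophages, as in any host. Classify each mouse against a cutoff chosen beforehand, and report the proportion positive for each line. For extent, add up the tumour area across levels, divide by the total node area examined, and multiply by 100.

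Because collection took place at a common primary size, the lines can be compared directly. The compact red groups can be read as metastases.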